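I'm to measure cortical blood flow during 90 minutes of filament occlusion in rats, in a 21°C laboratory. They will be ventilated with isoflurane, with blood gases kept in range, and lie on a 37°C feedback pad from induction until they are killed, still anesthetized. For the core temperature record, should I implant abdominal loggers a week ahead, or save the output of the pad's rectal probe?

Drifting carbon dioxide could distort flow, but the blood gas control covers that.

This resembles experiments in which external regulation stops before the animal can manage alone. Rats moved from a pad to 21°C cages can drop to about 34.5°C in 45 minutes or so, probably because thermoregulation recovers more slowly than consciousness. Quick anesthetic clearance doesn't protect them, and stroke fever can't be assumed to.

For that to happen, the heating has to end while the experiment continues. Mine never leave the pad alive, so there is no recovery period to monitor, and loggers would add an operation for nothing. I'll use the rectal probe and save its output alongside the flow trace.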